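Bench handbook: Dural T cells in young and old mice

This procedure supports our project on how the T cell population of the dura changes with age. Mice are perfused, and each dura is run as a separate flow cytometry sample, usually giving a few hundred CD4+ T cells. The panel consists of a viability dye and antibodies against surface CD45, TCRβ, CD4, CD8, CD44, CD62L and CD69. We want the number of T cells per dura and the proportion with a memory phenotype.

Processing order needs thought when dural cells must spend hours being stimulated for intracellular cytokine staining. In that case, the membrane is stimulated whole and digested afterwards, because stimulating the dissociated cells is reported to reduce viability substantially. This panel reads only surface markers and needs no stimulation, so go straight to digestion as usual.

1. Lift the dura from the skullcap in ice-cold PBS. Collect the same area from every mouse, since uneven dissection would look like a difference in cell number.
2. Place it in 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Collagenase loosens the fibrous matrix, while DNase limits clumping caused by released DNA.
3. Vortex, pipette firmly and pass the sample through a 70 µm strainer. This frees the remaining cells and removes fragments that could block the cytometer.
4. Wash twice with cold PBS and transfer to a V-bottom plate. Washing removes enzymes and serum, and the pointed wells help retain small pellets.
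5. Apply the viability dye, block Fc receptors and add the surface antibodies, keeping the plate cold and dark. Dead cells and Fc receptors both cause unwanted antibody binding. No permeabilization is needed, because every target is on the cell surface.
6. Wash, add a known number of counting beads and acquire as much of the sample as possible. The beads let you convert events into cells per dura.
7. Report each proportion with its parent count. For a fraction p among n cells, the counting standard error is √(p(1−p)/n), so small gates deserve caution.

Process young and old animals side by side so that day-to-day handling does not masquerade as an age effect. Adding PMA and ionomycin would damage this measurement, since activation induces CD69 and causes CD62L shedding.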